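A hasty reader, finding that few genetically labelled neurons stain for nitric oxide synthase, would blame the label for marking the wrong cells. However, routine fixation can make this enzyme undetectable, probably by concealing the antibody's binding site. Brief, weaker fixation reveals it in many more neurons.

A blank spot in a lipid-binding assay can mislead too. If the membrane is coated with blocking protein first, a real interaction may vanish, possibly because the bulky coat lies over the lipid. In both assays, a weak signal may reflect whatever reached the target before the probe did.

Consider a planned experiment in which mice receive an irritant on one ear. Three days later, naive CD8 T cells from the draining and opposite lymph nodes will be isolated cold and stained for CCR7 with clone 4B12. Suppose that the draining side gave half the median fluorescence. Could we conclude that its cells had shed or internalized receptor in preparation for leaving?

The inference treats available sites as total sites, although the two samples have met different potential occupants. Occupied sites go uncounted. Here the earlier arrival would be chemokine from the inflamed node, so cells receiving a strong signal to stay could be described as about to depart.

That conclusion is premature, because bound chemokine, especially CCL19, can mask surface CCR7 from 4B12. The evidence across laboratories is mixed, which calls for a direct check. Since this cover arrives inside the animal, gentler preparation cannot prevent it. Divide each cold suspension, mock-wash one part, and strip the other in ice-cold 0.2 M acetic acid with 0.5 M NaCl, starting with 15–60 seconds. Neutralize immediately, wash twice and stain together. A rise to the washed control level points to occupancy, whereas falling control signal suggests acid damage. If a gap persists, examine permeabilized staining and mRNA.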